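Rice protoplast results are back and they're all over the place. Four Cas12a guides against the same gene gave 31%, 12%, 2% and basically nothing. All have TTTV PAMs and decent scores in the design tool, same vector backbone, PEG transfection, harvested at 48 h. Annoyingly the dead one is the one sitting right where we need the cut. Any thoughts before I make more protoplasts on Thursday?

That spread is normal for Cas12a, and 31% says your delivery and enzyme work. My first suspect for the dead guide is crRNA misfolding, which design scores can miss. Fold the repeat and spacer together in RNAfold and check that the repeat hairpin survives. Also look for four or more consecutive Ts, which can terminate U3 or U6 transcripts.

Before Thursday, sequence the guide cassette and the target in your own cultivar, since a cloning error or a PAM or seed SNP would also explain it. If you can, digest a target amplicon with Cas12a and that crRNA. Cutting points to expression or chromatin, while no cutting points to the guide or site.

For poor expression, use a Pol II promoter with flanking ribozymes, or deliver RNP. For misfolding or chromatin, shift the guide. Look on both strands, remembering that Cas12a cuts about 18 to 23 bases from the PAM, and consider TTV sites with a suitable variant.

On Thursday, I'd run the dead guide from a fresh prep, any neighbours you can get ready and the 31% guide as a control, in triplicate. Keep half at 30 to 32 °C, since warmth often helps Cas12a, and read by amplicon sequencing. If the site stays dead, try Cas9 with a nearby NGG.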